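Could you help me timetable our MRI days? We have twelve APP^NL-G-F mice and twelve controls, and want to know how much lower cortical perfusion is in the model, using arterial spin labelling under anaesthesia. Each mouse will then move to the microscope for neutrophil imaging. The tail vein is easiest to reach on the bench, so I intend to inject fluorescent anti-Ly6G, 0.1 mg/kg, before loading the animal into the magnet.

Move the injection to after the perfusion scan. Within 1.5 hours, your dose lifts brain blood flow in anaesthetised APP^NL-G-F mice, whereas no lift is detected in wild-types. Dosing everyone on the bench could thus make the model look healthier than it is. Not every lab finds the same, so also scan some model mice before and after antibody, and others before and after the same volume of vehicle, keeping your usual timing. If perfusion climbs more with antibody, labelling affects your measurement. Book each day as scan, injection, microscope.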